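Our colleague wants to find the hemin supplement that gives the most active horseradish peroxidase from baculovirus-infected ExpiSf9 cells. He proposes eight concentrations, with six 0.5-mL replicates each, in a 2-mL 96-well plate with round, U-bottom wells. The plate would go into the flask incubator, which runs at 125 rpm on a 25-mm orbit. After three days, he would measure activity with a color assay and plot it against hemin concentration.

The flask setting is a poor starting point for such narrow wells. Ordinary Sf9, once swollen by infection, can settle in these plates below 1,200 rpm on a 3-mm orbit, as can Hi5, and slow shaking puts the reproducibility of Sf9 results at risk. His cells are an Sf9 derivative, so he should plan for similar behavior. Scatter between replicates could easily hide the best hemin dose.

For a different orbit, the first speed to try is the one with equal acceleration: rpm = 1,200 × √(3/d), where d is the orbit diameter in millimeters. At 25 mm, that is about 416 rpm, more than three times his proposal.

He should split one batch of infected cells between that setting and a borrowed 3-mm shaker at 1,200 rpm. Uninfected cells would be too easy a test. After 48-72 hours, he should count the top of a few cultures directly after stopping, then mix and count again. If mixing adds nothing to the count, and growth, viability and activity match the reference, he can run the titration at 416 rpm. If not, it belongs on the 3-mm shaker at 1,200 rpm throughout.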